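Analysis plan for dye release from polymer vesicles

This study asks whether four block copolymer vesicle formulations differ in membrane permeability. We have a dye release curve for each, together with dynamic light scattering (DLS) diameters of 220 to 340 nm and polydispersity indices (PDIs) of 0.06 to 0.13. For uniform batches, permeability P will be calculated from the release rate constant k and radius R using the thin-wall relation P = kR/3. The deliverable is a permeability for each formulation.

DLS data arise from fluctuations in light scattered by diffusing particles, with the brightest contributing most. The PDI is extracted from slight curvature in the resulting correlation decay. Aggregates raise it, small spheres barely register, and shape goes unidentified. Admitting batches to the single-radius calculation because their PDI is below 0.1 could therefore accept a broad mixture and reject a narrow batch. Size effects would then be attributed to the membrane. We will not use that cutoff or treat √PDI as a width, since no fixed factor corrects it.

1. All four formulations will be examined by transmission electron microscopy (TEM). Any containing spheres will be flagged as mixtures, however well their scattering fits.

2. Small-angle X-ray scattering will be recorded at about 1% w/w, extending below q ≈ π/R, with R measured to the membrane's midpoint. Repeated fringes suggest a narrow distribution. The minimum near 2π/T reflects membrane thickness T and will be interpreted separately.

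3. A vesicle model will be fitted with separate Gaussian distributions of R and T. The stabilizer's radius of gyration will be fixed at Rg = √(contour length × Kuhn length/6). Instrumental smearing will be modeled because it also fills in minima.

4. The fitted radius standard deviation over its mean will decide the release analysis. Vesicle-only batches near 15% or below will use the single-radius approximation. For broader ones, release will be summed over the fitted distribution, weighted by enclosed volume. This benchmark rests on limited, model-dependent evidence, so we will check whether the two calculations give different permeabilities.

5. The diameter 2(R + T/2 + 2Rg) will be compared with the DLS z-average as a check on size only. DLS may read substantially higher for large, broad batches.

If X-ray access fails, we will size several hundred vesicles per batch, preferably by cryo-TEM to avoid drying distortion. Multilamellar or aggregated samples will need another scattering model. Permeabilities supported only by DLS will be labeled provisional.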